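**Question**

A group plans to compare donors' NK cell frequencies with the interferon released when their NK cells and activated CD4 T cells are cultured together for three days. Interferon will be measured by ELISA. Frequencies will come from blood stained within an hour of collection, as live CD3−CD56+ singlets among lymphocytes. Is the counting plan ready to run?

**Model answer**

Classifying cells by a marker is risky if they have had an opportunity to receive it from others. In single-cell secretion assays, for example, antibody can drift to a neighbour's capture particle and make a silent cell look active. For NK cells, the opportunity is contact in culture with activated T cells, which passes CD3 to them and makes strict gates undercount.

These frequencies, however, come from fresh blood. The counted cells never enter the co-culture, which supplies only the interferon measurement, and CD3-negative gating is appropriate for fresh samples.

The plan is ready. Stain the blood, gate live single lymphocytes, and report the CD3−CD56+ percentage for each donor.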